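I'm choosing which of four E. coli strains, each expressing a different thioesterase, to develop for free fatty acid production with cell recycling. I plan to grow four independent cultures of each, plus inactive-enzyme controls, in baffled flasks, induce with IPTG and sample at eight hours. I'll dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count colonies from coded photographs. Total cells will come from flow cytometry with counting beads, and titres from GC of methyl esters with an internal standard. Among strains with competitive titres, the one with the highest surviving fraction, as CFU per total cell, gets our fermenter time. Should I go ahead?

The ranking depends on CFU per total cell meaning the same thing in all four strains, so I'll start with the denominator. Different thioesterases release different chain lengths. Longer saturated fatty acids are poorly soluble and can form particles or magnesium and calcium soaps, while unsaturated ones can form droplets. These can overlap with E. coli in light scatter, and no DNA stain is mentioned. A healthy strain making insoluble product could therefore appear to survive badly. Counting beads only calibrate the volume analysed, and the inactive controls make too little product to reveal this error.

A membrane-permeant DNA stain would settle that cheaply.

The numerator could hide a larger error. Does a missing colony after one night mean a dead cell, or one that has not yet recovered? Overnight incubation suits healthy E. coli, but these cells have spent hours making membrane-damaging products, and stressed bacteria often have long and variable lags. Since the products differ between strains, I wouldn't expect the same share of survivors to be visible by morning. The ratio would then mix recovery speed with survival, and you could reject the hardiest strain because its colonies arrive late. Coded photographs and replicates cannot correct for colonies that have yet to appear. Nor can I predict the longest lag, so one extra day is no safe endpoint, and the plates must show when counting is finished.

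I would go ahead with the DNA gate and, above all, a longer count. After the first night, keep every dilution wrapped at room temperature and mark new colonies daily, budgeting at least five days. Once all strains have been stable for two consecutive days, use those totals to award the fermenter time.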